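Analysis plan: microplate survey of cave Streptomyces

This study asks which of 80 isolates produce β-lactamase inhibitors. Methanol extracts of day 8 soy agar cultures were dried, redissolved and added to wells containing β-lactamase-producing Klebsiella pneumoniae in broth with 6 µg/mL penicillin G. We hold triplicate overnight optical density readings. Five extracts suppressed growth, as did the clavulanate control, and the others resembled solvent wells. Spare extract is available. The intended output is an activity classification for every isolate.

Classification will wait until every extract has been run at 0, 6 and 60 µg/mL penicillin G. The existing readings may miss weak activity, probably because partly inhibited β-lactamase can still dispose of a small penicillin dose. Tight triplicates and a working clavulanate control do not establish sensitivity to such extracts.

Support for 60 µg/mL is limited and comes from agar, so we will first check that solvent-only wells grow well at that dose. If they do not, we will titrate and adopt the highest dose allowing consistent growth. Inoculum and extract volume will stay constant, and diluted clavulanate will serve as a weak control.

At each dose, relative growth will equal blank-corrected extract density divided by blank-corrected solvent density. Suppression at both penicillin doses, but not at zero, will define a candidate inhibitor. Suppression only at the upper dose will define a weaker or scarcer candidate. Suppression at zero will indicate antibiotic activity, leaving inhibition unresolved.

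Hits will be confirmed by inhibition of nitrocefin hydrolysis in cell-free indicator extract, against solvent controls. Other isolates will be reported as "not detected," with medium, age and doses.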